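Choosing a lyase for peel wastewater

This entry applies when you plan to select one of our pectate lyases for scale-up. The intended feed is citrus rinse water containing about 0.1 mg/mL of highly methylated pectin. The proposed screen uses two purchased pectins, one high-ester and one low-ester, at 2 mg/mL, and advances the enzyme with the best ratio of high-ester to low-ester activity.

1. Screen at 0.1 mg/mL as well as 2 mg/mL. An enzyme that looks indifferent to esters in concentrated substrate can be severalfold slower on methylated pectin at feed strength, when its Km changes far more than its Vmax.

2. Determine molecular weight, methylation, galacturonic acid and acetylation for both products and the feed. Labels can be wrong, and size can dominate a ranking. Smaller pectins often react faster, whether through their shorter chains or through a different placement of methyl groups.

3. Include polygalacturonic acid and sonicated high-ester pectin at both concentrations, after verifying reduced size and unchanged methylation. Comparison with the intact pectin shows which candidates respond to shortening.

4. For those that respond, regress activity across about fifteen pectins on the four standardized properties and methylation squared. Choose products whose size and methylation are weakly correlated, so that the effects can be separated.

5. Compare Vmax/Km on large pectins near 0, 55 and 80% methylation, using 0.01 to 2 mg/mL. This quantity governs rates well below Km.

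6. Advance the enzyme that is fastest at 0.1 mg/mL on pectin resembling the feed.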